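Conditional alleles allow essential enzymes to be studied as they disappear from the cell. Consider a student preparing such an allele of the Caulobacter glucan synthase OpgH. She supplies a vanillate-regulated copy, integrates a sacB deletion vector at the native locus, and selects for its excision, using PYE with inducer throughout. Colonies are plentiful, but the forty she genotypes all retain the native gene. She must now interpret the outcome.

Declaring the locus impossible to delete would confuse a failed construction with an inviable strain. PYE can prevent recovery of an OpgH depletion strain that, once made, grows normally in it with inducer. Low osmolarity is the probable, though unconfirmed, cause.

Change the medium before genotyping more colonies. Repeat every liquid and plate step, from transformation recovery to patching, in M2G minimal medium with 0.5 mm-scale colonies allowed to enlarge before picking, and include 0.5 mM vanillate throughout. Plates need three to five days at 30°C. Screen about 24 excisants, verify inducer dependence, and use induced M2G again for any later derivative.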